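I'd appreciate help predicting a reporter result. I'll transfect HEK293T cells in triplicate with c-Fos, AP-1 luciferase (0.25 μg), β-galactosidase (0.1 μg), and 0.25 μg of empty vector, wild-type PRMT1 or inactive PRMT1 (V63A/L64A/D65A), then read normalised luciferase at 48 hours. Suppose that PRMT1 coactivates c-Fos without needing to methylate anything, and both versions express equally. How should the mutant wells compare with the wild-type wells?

If coactivation needs no methylation, PRMT1 must be contributing through its contacts with c-Fos or other transcriptional proteins. An equally expressed mutant should then do the same job, provided it keeps those contacts.

If I imagine getting a misleading answer despite good expression and a clean empty-vector baseline, the step I couldn't have seen is binding. A mutant that no longer bound c-Fos would give low luciferase, and I would wrongly conclude that methylation was required. How likely is that? The substitutions lie in the conserved motif that binds S-adenosylmethionine, within the cofactor pocket and distinct from the dimerisation arm. To abolish coactivation they would have to disturb the fold or a partner surface enough to prevent recruitment even under overexpression in HEK293T cells. That is possible, and equal expression doesn't exclude it, but nothing here points to it. I would check by co-immunoprecipitation if the mutant came out unexpectedly low.

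The other place an error could hide is the denominator, since a coactivator can also stimulate the promoter driving β-galactosidase. To distort this comparison, though, the two versions would have to affect that promoter substantially differently. A shared effect would only change their apparent induction over empty vector, and a large difference would show in the raw β-galactosidase readings.

I therefore expect the mutant wells to give about the same normalised luciferase as the wild-type wells, with both above c-Fos plus empty vector. The size of that boost can't be predicted from these details, but the mutant to wild-type ratio should be close to one.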